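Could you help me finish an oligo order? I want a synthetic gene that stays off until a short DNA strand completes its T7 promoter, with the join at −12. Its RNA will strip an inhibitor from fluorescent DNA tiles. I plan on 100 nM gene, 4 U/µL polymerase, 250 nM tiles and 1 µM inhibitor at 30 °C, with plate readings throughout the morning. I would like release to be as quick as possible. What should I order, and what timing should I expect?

Order a continuous non-template strand, and have the activator supply the missing upstream part of the template strand. It is tempting to leave the template whole because the polymerase reads it, but that puts the nick in the non-template strand. You would get slower transcription, less RNA and about twice the wait.

First, draw the duplex and label the strands. The non-template strand is the one whose transcribed region reads like your RNA. It should run unbroken through the entire promoter. The template strand should stop short, so that the bound activator meets it at −12.

Second, order the opposite arrangement and an intact promoter for comparison, all encoding the same transcript. A template-nicked gene responds about as fast as an intact one, but that conclusion rests on different transcripts and reporters, so your matched set will show whether there is a small cost.

Third, anneal the genes and set up your planned mixture using one batch of polymerase. Give each switchable gene equimolar activator, which here means 100 nM. Include wells of each without activator to show any background release.

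Fourth, record fluorescence from the moment of activation until the curves level off. For each well, note the onset delay and the time to reach half of the full release signal. A single late reading will not do, since fast and slow designs look alike once both have saturated.

At your concentrations, expect half of the tiles to be free in roughly an hour with the template nick and about two hours with the non-template nick. Different loads will give different times. These figures include lag and downstream steps, so do not report their ratio as a ratio of transcription rates.

If your two curves match, adjust timing through gene concentration. Otherwise, use the template-nicked gene for your experiments.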